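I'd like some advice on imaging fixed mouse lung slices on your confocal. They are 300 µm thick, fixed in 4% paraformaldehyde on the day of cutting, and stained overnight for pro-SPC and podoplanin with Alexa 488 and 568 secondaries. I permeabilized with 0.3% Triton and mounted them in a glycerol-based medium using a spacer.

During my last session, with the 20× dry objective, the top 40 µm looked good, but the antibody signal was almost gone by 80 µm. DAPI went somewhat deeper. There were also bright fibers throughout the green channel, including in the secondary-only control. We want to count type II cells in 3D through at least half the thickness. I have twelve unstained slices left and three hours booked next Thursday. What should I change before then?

I'd stain for longer, clear the slices, and move pro-SPC to Alexa 647. Poor antibody penetration is the likeliest main problem, since DAPI reached deeper even though its shorter wavelengths scatter more. Scattering and the refractive index mismatch with the dry objective will add to the loss. The green fibers are almost certainly autofluorescent elastin, so keep podoplanin in 568 and use green as a structural channel.

To check before restaining, cut a strip from an old slice and image the new edge face-on. Bright surfaces with a dark center mean poor penetration, whereas even staining means the loss is optical.

Start four slices about a week ahead, using two at your current antibody concentrations, one at double, and one as a secondary-only control. That leaves eight in reserve. Permeabilize and block overnight in 0.5% Triton with 5% serum. Stain them floating on a rocker at 4 °C, allowing three days for primaries and two for secondaries plus DAPI, with several hours of washes after each. If time is short, use 48 and 24 hours at room temperature with 0.02% azide.

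Clear overnight in an aqueous medium such as RapiClear 1.47, then mount in it with a 300 µm spacer and a No. 1.5 coverslip touching the tissue. Stepping up to 80% glycerol is cheaper but clears less well. Remove trapped air with gentle vacuum beforehand, as bubbles cast shadows.

On Thursday, use a 20× or 25× glycerol or multi-immersion objective if available, with at least 300 µm working distance. Water immersion is the next best choice. Spend half an hour comparing conditions, then collect sequential stacks at one Airy unit with 1 to 1.5 µm steps, increasing laser power with depth.

Count nuclei surrounded by pro-SPC, skipping the damaged top 10 µm, and plot density against depth. If it falls before 150 µm, mount between two coverslips and image about 85 µm from each face, which still covers half the thickness.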